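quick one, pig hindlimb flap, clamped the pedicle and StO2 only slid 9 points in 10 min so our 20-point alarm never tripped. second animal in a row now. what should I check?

First check that the clamp really stops all inflow. Put a Doppler on the artery beyond it and prick the flap, since continued bright bleeding means it's still perfused. With two in a row, I'd suspect something systematic, in this order:

- Blood may be arriving through the bed, a skin bridge or a missed branch. Isolate the flap completely on its pedicle, ligate remaining perforators, and put a fresh clamp directly on the cleaned artery.
- The probe may be reading perfused muscle beneath or beside a thin flap. Sensing depth is roughly half the optode spacing, so centre it on the thickest part or use a shallower probe. Slip an opaque black sheet under the flap and reclamp, and a bigger fall gives you the answer.
- The flap may be ischaemic but using oxygen slowly, which is common if it's cool or mostly skin and fat. Keep it warm, with the pig's core around 38 to 39 °C, and clamp for 20 to 30 minutes if your protocol allows. Check the starting value too, because a flap already low from spasm has less room to fall.
- Poor contact or theatre lights may be flattening the signal. Dry the skin, secure the probe without pressure and cover it.

Your existing traces should help separate these. An early plateau suggests residual inflow or signal from the bed, while a steady continuing slide suggests low consumption. Rising total haemoglobin suggests the vein is shut but the artery is leaking.

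For a positive control, keep recording at the end of a terminal experiment with the pedicle divided and the flap lifted clear and kept warm. If it still falls this slowly, the alarm doesn't suit your model. Check whether the 20-point limit came from a different oximeter, since the same ischaemia may read as a slower fall on yours. Set a smaller or rate-based threshold from your baseline noise, perhaps starting at 0.5 points per minute sustained for five minutes, and test it in the next animals. A second probe on unclamped tissue will help exclude systemic changes.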